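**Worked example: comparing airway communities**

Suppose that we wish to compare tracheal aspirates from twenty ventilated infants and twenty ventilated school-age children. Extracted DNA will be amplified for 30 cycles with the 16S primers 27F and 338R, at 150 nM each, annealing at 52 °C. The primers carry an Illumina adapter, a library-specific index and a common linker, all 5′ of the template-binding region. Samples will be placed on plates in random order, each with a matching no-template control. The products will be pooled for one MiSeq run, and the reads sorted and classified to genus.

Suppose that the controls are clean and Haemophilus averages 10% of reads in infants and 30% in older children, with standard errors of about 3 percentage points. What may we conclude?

What the sequencer counts is the share of amplified 16S molecules assigned to Haemophilus, so it is worth asking what could shift that share if the two groups really had identical communities.

One candidate is the index. Different primer tails can alter amplification somewhat, through folding or chance pairing with the template. But your indices sit behind a common linker, away from the 3′ end, and every library has the same binding sequence. More decisively, random placement makes index assignment independent of age. To create your result, indices would have to shift Haemophilus substantially and the favourable ones would have to land mostly on older children. With twenty per group, any index effect should instead appear as scatter, which your standard errors already include. Without a real difference, you would expect means within several points of each other.

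Reagent DNA could also give or hide a signal, particularly if infant aspirates held less bacterial DNA and were diluted more by contaminants. To turn 30% into 10%, though, contaminants would have to supply two thirds of the infant reads. That is hard to square with clean matching controls. Those controls do not cover extraction, but such heavy contamination should be conspicuous as reagent-associated genera dominating the infant profiles, and nothing you describe suggests it.

You can conclude that Haemophilus makes up a larger share of the 16S profile in these older ventilated children than in the infants. The difference is 20 percentage points, with a standard error of about 4.2 and a rough 95% interval of 11 to 29 points. Report it as an approximately threefold higher relative abundance associated with age group. It does not by itself show more Haemophilus cells per millilitre, or that age is the cause.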